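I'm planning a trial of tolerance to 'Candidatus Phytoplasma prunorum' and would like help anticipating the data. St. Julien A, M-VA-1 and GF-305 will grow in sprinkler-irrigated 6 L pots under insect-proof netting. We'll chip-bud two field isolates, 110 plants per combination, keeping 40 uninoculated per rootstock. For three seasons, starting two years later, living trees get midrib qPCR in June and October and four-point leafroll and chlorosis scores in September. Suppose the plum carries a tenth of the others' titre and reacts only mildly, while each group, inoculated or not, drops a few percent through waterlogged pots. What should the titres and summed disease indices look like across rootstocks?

Because you only measure living trees, starting two years after budding, the first thing to weigh is whether the survivors represent each group. Losing a few percent to waterlogging removes perhaps three to five of 110 trees, regardless of rootstock or inoculation, which cannot hide a tenfold titre difference. Deaths from the phytoplasma would matter more, since apricot and peach can decline and their worst cases would vanish from the scores. However, erasing the contrast with a mildly affected plum would take heavy, selective losses, and those you describe are small and even. Any excess over the uninoculated groups would show in your tree counts.

Waterlogging can also yellow and curl leaves. At this frequency it should add only a little background to the scores, and your 40 controls per rootstock will show how much.

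I would therefore expect infected St. Julien A to sit about one log below M-VA-1 and GF-305, or roughly 3.3 cycles later in an efficient qPCR. Titres will probably be higher in October than in June, so compare rootstocks within each date and isolate. The summed leafroll and chlorosis index should also be lowest in St. Julien A, modestly above its controls, and clearly higher in both other rootstocks across the three seasons. Your assumptions don't establish an order between those two. Uninoculated trees should remain qPCR-negative with scores near baseline, and the waterlogging losses should slightly reduce your numbers without changing the ranking.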